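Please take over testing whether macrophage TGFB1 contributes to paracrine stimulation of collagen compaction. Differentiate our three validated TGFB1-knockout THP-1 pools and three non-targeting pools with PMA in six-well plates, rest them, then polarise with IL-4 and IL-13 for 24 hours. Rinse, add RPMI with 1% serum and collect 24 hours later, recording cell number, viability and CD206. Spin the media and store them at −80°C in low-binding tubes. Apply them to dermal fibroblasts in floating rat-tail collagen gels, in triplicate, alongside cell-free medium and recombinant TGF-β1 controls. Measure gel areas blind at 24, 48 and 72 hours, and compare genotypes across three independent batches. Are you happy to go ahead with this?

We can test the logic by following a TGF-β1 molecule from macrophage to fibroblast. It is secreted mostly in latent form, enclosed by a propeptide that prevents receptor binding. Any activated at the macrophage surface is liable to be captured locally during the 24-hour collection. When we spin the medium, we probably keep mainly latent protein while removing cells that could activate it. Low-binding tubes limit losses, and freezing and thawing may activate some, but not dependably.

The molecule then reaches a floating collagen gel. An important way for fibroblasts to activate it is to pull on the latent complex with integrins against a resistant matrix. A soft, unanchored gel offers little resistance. Proteases and thrombospondin offer other routes, however, and we are asking what the medium does as the macrophages release it. Activating it artificially would answer a different question, so latency only means that a negative result applies to these conditions.

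Could rinsing discard the activity we want to compare? That happens when groups differ by a brief early burst, as with inflammatory cytokines after LPS and IFN-γ. Here every pool receives IL-4 and IL-13, and the difference is a permanent knockout of a factor that these cells go on secreting. The contrast should therefore remain in fresh medium, while rinsing reduces carryover of the polarising agents. Serum is only 1%, with its background measured by cell-free medium, and cell number, viability and CD206 should reveal unhealthy or poorly polarised knockouts.

I am happy to go ahead as planned. Consistently weaker compaction with knockout media across the three batches would support a paracrine contribution from macrophage TGFB1.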